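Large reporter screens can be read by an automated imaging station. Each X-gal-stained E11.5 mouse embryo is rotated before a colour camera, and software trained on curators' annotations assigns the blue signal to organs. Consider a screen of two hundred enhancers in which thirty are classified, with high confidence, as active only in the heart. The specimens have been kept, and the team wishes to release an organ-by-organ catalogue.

Every camera angle is still a view from outside, as were the views behind the training labels. Such views can miss liver staining or credit it to the heart, probably because the liver is rich in blood and tucked immediately below that organ. High software confidence therefore cannot establish a negative, and reviewing only uncertain specimens leaves the convincing errors untouched.

Select embryos for histology from all heart-positive enhancers and from those accessible in fetal liver, whatever their confidence scores. Keep xylene out of processing, as it can dissolve the reaction product. Starting from 70% ethanol, give 20 minutes each in 80%, 95% and three changes of absolute ethanol, then in paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Take 5 µm sections spanning both organs. Locate the blue without counterstain, identify the tissue with haematoxylin and eosin, and require signal inside liver cells on at least two sections.

The general miss rate is unknown, so the catalogue should state how each call was made. Unsectioned liver negatives should read "not detected in whole mount".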